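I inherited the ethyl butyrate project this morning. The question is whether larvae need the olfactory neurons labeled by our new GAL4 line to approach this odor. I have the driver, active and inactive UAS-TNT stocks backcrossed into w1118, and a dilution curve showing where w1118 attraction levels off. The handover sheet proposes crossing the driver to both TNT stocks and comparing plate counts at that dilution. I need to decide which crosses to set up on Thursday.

Would a drop convince me? The active strain can apparently weaken attraction without a driver, despite backcrossing and a dose that saturates wild type. Inactive TNT would miss that, and I would blame the neurons. The evidence is thin, so I'll check our stocks by also crossing both TNT lines to w1118. Before testing silenced larvae, I'll fix the lowest concentration at which driverless active-TNT larvae are strongly attracted and match both inactive crosses. I'll claim a requirement, at that dose only, if silenced larvae fall below both active TNT alone and driver with inactive TNT.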